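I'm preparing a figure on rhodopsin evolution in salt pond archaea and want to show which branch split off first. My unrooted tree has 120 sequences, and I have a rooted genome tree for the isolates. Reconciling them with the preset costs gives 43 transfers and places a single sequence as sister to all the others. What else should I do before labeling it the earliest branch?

Hold off on that label. You have about 0.36 transfers per leaf, enough to push a reconciliation root onto a tip artificially. Loss/duplication/transfer costs of 1/2/5 generally root better than 1/2/3, but cannot rescue so mobile a family.

Use minimal ancestor deviation, which picks the root that keeps each leaf pair's ancestor closest, in relative terms, to the midpoint of their path. Recount transfers on that tree, and favor 1/2/5 reconciliation only below roughly 0.05 per leaf, or 0.1 with a nearly error-free tree. Strongly unequal evolutionary rates would weaken the new root too.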